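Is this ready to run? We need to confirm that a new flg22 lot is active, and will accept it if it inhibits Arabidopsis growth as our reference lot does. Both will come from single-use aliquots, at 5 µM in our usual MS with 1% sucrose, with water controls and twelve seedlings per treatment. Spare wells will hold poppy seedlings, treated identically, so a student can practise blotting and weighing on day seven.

Repeated thawing is the usual worry with peptides, but single-use aliquots dispose of it. What catches my eye is two species under conditions established for only one, which can make the other seem incapable of responding. Bacterial mutants likewise can appear unprotected by indole against an antibiotic when offered only the dose that suits the wild type.

Your poppies may indeed show little inhibition, because 1% sucrose can mask their response while Arabidopsis reacts normally. Judging their sensitivity would take sucrose-free medium. To mislead you, though, their weights would have to enter a conclusion, and these are practice material. Acceptance rests entirely on Arabidopsis.

Go ahead as written. Calculate Arabidopsis inhibition for each lot against the water controls, and accept the new one if it performs like the reference.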